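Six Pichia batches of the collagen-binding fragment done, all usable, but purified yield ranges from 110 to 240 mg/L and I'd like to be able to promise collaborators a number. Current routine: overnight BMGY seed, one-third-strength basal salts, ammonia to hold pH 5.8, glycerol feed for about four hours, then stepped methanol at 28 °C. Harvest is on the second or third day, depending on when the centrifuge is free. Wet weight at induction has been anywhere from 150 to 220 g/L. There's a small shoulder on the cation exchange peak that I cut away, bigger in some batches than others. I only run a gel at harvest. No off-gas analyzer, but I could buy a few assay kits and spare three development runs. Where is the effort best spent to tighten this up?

Fix the harvest time and induction biomass first, since they probably explain most of the spread and cost nothing to control. End the glycerol feed at a set wet weight, say 180 g/L give or take 10, use identical methanol steps, and book the centrifuge before inoculating. If it is busy, stop the feed and chill the culture on schedule. Plotting your six yields against induction hours and wet weight may show which matters more.

Use the first development run as a 72 hour time course, sampling every 8 to 12 hours for wet weight and a reducing gel with purified standards. Run small cation exchange samples daily. A shoulder that grows with time suggests clipping or deamidation, so choose the harvest by main peak yield.

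The kit I'd buy is for ammonium. One-third-strength salts take less ammonia to neutralize, leaving a smaller nitrogen reserve even with pH control, and running out may trigger sudden proteolysis. Measure it every few hours from the glycerol feed onward. If it heads below about 50 mM, add 5 g/L ammonium chloride, and include that from the start in later runs, since a top-up can come too late. Dilute the harvest to keep column load conductivity constant. If you see clipping despite ample ammonium, induce at 22 to 24 °C.

Spend the other two runs repeating your chosen process unchanged. Promise 100 mg/L for now, then about 80% of the lower repeat if the two agree.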